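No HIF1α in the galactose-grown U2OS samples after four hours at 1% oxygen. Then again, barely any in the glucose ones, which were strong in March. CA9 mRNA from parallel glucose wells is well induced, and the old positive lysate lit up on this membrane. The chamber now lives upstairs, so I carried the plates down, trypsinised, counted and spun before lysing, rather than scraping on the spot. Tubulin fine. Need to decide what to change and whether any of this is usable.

Most likely the HIF1α was degraded during harvest. Its half-life after reoxygenation is about five minutes, so the stairs, trypsin and spin were plenty. CA9 mRNA lasts much longer and shows that the glucose cells responded, while the positive lysate clears the antibody and transfer.

The CA9 result is usable, but I can't compare HIF1α between sugars on this blot. For the repeat:

1. I'll take ice, cold PBS and SDS lysis buffer upstairs, then rinse and scrape within a minute of opening, using about 150 µl per 35 mm well. Heating and sonication can wait until I'm downstairs.
2. Opening the chamber reoxygenates everything, so I'll keep batches small and alternate the harvest order. Counts can come from spare wells, with loading set by BCA.
3. Each sugar gets normoxia, hypoxia and four hours of 1 mM DMOG, with parallel wells for CA9. One extra glucose plate harvested the slow way will test my explanation.

If glucose recovers but galactose stays blank, the difference may be real. A band with DMOG would point to continued hydroxylation and degradation at 1% oxygen, while no band would suggest reduced synthesis. I'd blot phospho-ACC and phospho-S6K before blaming energy stress, since respiration in galactose can keep AMPK off and mTORC1 on, though it may not at 1% oxygen. Galactose cells depend on respiration, so I'll check their viability too. If even rapidly scraped glucose cells stay weak, I'll check the relocated chamber's seal and oxygen level.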